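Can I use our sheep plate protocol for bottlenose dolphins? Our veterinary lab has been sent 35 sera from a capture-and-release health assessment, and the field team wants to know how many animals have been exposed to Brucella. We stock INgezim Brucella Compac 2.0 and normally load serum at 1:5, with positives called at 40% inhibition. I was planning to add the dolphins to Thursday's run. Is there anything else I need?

Load the dolphins at 1:20 instead, with 5 µL serum plus 95 µL diluent, and keep your 40% cut-off. At 1:5, around a fifth of unexposed dolphins can come up positive, probably because other serum components obstruct the kit's antibody. Using 1:10 only reduces that problem, while 1:40 starts to miss infected animals.

Support for 1:20 is still slim, so label it provisional. If you can borrow known-negative and culture-positive dolphin sera, try all four dilutions and keep whichever finds the most infected animals with no false positives.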